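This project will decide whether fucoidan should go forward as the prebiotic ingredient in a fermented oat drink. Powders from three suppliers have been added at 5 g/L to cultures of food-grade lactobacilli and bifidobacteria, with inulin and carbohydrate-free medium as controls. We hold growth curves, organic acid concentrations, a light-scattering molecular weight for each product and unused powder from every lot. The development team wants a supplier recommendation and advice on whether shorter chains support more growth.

No supplier will be ranked until fucose and sulfate have been confirmed in its lot. A product can contain no detectable fucoidan yet yield an ordinary polymer molecular weight. Any mannitol or glucose in it could feed the cultures, so ranking by growth might reward the powder with the least fucoidan. That effect is a prediction, which we can check using controls containing matching amounts of those compounds.

1. We will screen each untreated powder by infrared spectroscopy, flagging any without sulfate absorption at 1210–1260 cm⁻¹. Absorption near 1620 cm⁻¹ will suggest uronic acids. The 1000–1100 cm⁻¹ region will carry no weight, because mannitol absorbs there too.

2. We will heat 10 mg in 2 M trifluoroacetic acid for two hours at 120 °C. The dried, redissolved and filtered hydrolysate will undergo anion-exchange chromatography with pulsed amperometric detection, calibrated with fucose, glucose, mannitol and uronic acids. Fucose must be a major component, and mannuronic and guluronic acids will indicate alginate. Unhydrolyzed aliquots will reveal free sugars available to the bacteria. All amounts will be stated per gram of powder.

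3. Combustion analysis will supply carbon and sulfur, with plasma emission spectrometry for trace sulfur. Sulfates per sugar will be estimated as 2.25 × (%S/%C), assuming six-carbon residues and sulfur present entirely as bound sulfate.

4. Lacking validated cutoffs, we will judge agreement among the three methods beside a verified fucoidan, outsourcing measurements where necessary. Lots without fucose or sulfate will be replaced. Lots dominated by other substances will be reported as mixtures, and their effects will not be credited to fucoidan.

5. Growth and acid production will then be compared with controls to rank confirmed lots. Untested lots will appear as "sold as fucoidan, identity unverified," with lot number and mass concentration only. Any trend with chain length will remain exploratory, because three products cannot separate size from composition.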